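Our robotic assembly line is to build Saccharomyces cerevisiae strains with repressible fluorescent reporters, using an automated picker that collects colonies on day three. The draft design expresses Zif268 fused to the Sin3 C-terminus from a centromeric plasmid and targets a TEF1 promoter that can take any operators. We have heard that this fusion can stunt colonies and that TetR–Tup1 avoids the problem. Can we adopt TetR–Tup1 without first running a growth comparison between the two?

Yes. In this yeast, Zif268 with the Sin3 C-terminus or Tup1 can cripple growth at moderate expression, while the TetR fusions allow normal colonies.

1. Remove the Zif268 fusion from the design. Its colonies can remain too small to pick for over a week, so a short delay to the robot is no solution. The leading explanation is that it represses growth genes at sites outside the intended target.

2. Use TetR with Tup1. The Sin3 fragment also permits growth on TetR, but it represses less completely.

3. Express the fusion from the HAC1 promoter on your centromeric plasmid, and place four tet operators in TEF1. This is one serviceable configuration, giving more than 100-fold repression relative to the modified promoter alone.

4. Include single-cell fluorescence in routine quality control of finished strains. Slightly under a tenth of cells stay brighter, and a well average hides them.

5. Include a well with 50 µM tetracycline to confirm that expression returns throughout the population.

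Enter TetR–Tup1 as the standard part and keep the day-three picking schedule.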